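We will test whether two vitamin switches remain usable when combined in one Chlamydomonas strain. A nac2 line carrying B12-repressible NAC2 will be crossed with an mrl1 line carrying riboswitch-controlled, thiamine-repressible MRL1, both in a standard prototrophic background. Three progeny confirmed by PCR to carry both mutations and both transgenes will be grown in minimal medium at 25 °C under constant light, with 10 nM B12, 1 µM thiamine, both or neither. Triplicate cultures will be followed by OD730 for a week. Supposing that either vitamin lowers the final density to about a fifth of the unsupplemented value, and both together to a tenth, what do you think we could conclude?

You could conclude that both switches remain usable in one strain, with each vitamin able to restrict photosynthetic growth on its own.

NAC2 is needed for psbD expression and thus photosystem II, while MRL1 is needed for rbcL expression and thus Rubisco. Minimal medium makes growth depend on both. Growth without vitamins therefore shows that both transgenes complement their mutations, and the fivefold drop with each vitamin is the expected response to repression. Agreement among three progeny makes an accident of segregation unlikely.

Could the vitamins simply be inhibiting growth themselves? They would have to cut the yield by 80%, yet 10 nM B12 and 1 µM thiamine are ordinary supplement levels that prototrophic Chlamydomonas tolerates well. Any small nutritional benefit would push the other way, so this does not affect the interpretation.

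The further fall to a tenth fits two partial restrictions on the same photosynthetic process. It need not reach a twenty-fifth, because final density also includes the inoculum and growth before the existing proteins are diluted out.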